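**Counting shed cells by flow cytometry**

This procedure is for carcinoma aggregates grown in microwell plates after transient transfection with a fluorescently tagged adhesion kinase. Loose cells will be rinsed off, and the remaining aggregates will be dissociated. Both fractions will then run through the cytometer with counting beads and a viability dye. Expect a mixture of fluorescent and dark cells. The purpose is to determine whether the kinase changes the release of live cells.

1. **Prepare separate reporter-only wells with every transfection.** Match aggregate size and transfection efficiency. The dark gate is a tempting control, but in SCC38 and SCC42B spheroids transiently expressing GFP-FAK, dark cells do most of the detaching, making a construct that promotes shedding look inhibitory. With other lines or kinases, that is a reason to check.

2. **Rinse and gate all wells identically.** Uneven handling can itself change the number of loose cells.

3. **Calculate D = loose cells/(loose cells + retained cells).** Use bead-corrected live counts for the whole population, the fluorescent gate and the dark gate, so that each has its own denominator.

4. **Subtract each reporter-only D from its test counterpart.** Do this per independent transfection. Ratios fail when controls release nothing.

5. **Examine the difference for dark cells.** A within-well comparison is reasonable for this readout if they match the dark cells from reporter-only wells.

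6. **Report the whole-population difference first.** Base the conclusion about release on that figure, and use the two gates to show which cells carry it.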